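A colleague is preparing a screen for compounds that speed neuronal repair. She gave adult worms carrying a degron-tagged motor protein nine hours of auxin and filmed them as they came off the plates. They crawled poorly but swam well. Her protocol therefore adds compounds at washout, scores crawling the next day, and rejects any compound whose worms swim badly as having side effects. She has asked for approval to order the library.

The rejection rule needs testing first, because it assumes that swimming stays normal without any compound. A behaviour can outlast its protein by many hours, and the protein can remain scarce for days after washout. Swimming may therefore fail overnight while crawling recovers, and harmless compounds would take the blame. I recommend this pilot, in which the first step matters most.

1. Find when each behaviour declines under continuous auxin, sampling from about 1 to 24 hours. Stagger the starts so that all worms are tested at the same age. Use adults, since the order can reverse in larvae, and do not assume that the harder exercise fails first.

2. Set the nine-hour pulse against those onsets. If swimming takes longer to decline, good swimming at removal is expected and says little about the next day.

3. Measure protein return after several pulse lengths. Longer pulses can leave much weaker recovery, so take the shortest that gives the crawling defect.

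4. Add the hours of low protein after washout to those during exposure. If the total exceeds the swimming delay, anticipate a decline during the screen.

5. Score both behaviours in pulsed worms given only vehicle, at removal and 24 and 48 hours later, beside age-matched unpulsed controls. Label each as unaffected, recovering, persistently impaired or delayed in onset.

6. Compare tagged worms with and without TIR1 in the absence of auxin. A deficit points to leaky degradation and may flag a behaviour sensitive to prolonged partial loss.

If swimming declines late, judge side effects against pulsed vehicle controls at the same hour. Such a decline would not prove permanent damage while protein remains low, because swimming may just need more protein. If protein returns quickly and swimming holds throughout, her rule can stand.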